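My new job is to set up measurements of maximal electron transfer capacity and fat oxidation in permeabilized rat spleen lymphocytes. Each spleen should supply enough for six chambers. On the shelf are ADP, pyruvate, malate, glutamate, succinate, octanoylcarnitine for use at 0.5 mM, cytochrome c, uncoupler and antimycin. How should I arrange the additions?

Lymphocytes respire so little that material is normally the worry, but six chambers' worth is ample.

The easy route to a maximum is to pour in everything. Yet nothing can be taken back out, so a single ingredient that hinders the process would leave me labelling a depressed rate as the ceiling.

I have reason to suspect octanoylcarnitine. It can reduce uncoupled flux in human blood mononuclear cells and platelets, whereas in mouse heart and brain it seems merely not to stimulate. With sparse evidence and no mechanism, I can't say which my cells will resemble.

So capacity gets its own chamber, with pyruvate, malate, glutamate, succinate and titrated uncoupler. Fat oxidation gets a coupled one: ADP and 0.1 mM malate as the baseline, then octanoylcarnitine and cytochrome c. In two spare chambers I'll inject octanoylcarnitine or vehicle at the uncoupled plateau and compare the immediate changes, which should tell me whether rat lymphocytes are affected too.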